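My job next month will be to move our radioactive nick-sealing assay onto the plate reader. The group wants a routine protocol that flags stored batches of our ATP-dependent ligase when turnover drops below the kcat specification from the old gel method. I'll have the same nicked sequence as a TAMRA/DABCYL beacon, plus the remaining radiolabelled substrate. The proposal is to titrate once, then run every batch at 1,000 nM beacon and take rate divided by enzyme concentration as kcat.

The whole protocol depends on whether that 1,000 nM well really reports Vmax. I can't assume so. Beacon fluorescence can lag from around 300 nM, with apparent rates sinking while gel rates show no inhibition. If ours behaves that way, I would be failing good enzyme. Fitting the entire titration would also give a low kcat and Km, and an inhibition term would just add a misleading Ki.

So I'll establish the range first. I'll start with 1 nM ligase, 0.1 mM ATP and 10 mM MgCl2 at 100, 225, 300, 600 and 1,200 nM beacon. Readings every 5 seconds should expose a delayed rise.

I need two enzyme-free calibration series on that plate, since nicked beacon is far from dark. One will be nicked, and the other sealed, with a single strand replacing the two short pieces. Using their linear regions, I get v = initial fluorescence slope/(sealed slope − nicked slope).

If both standards stay linear and I see no lag or downturn, the full range stands. Anything else sends me to a urea gel with our radioactive substrate, which has no quencher. I'll sample early and compare fraction ligated × substrate concentration, as fractions alone would shrink through saturation. If gel rates fall as well, I must consider real inhibition. If they hold, I'll fill in the titration below the affected concentrations and fit only there, using v = Vmax[S]/(Km + [S]) and kcat = Vmax/[E].

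A kcat from that shortened range might still run low, so I'd label it apparent and keep the old specification tied to the gel. With Km near the cutoff, gel time courses would be my first try for the constants anyway.

Routine batch testing really needs only a relative comparison, and a fixed 300 nM beacon is workable for that. If the high wells prove misleading, I'll write the protocol around 300 nM, with each batch compared against a reference batch that meets the specification by gel.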